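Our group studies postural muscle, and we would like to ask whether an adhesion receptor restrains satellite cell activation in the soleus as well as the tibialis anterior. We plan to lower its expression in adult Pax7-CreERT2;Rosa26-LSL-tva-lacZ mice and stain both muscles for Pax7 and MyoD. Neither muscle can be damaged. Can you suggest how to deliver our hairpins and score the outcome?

I would try RCAS through the tail vein, which avoids putting a needle into either muscle. Its bias toward proliferating cells seems disqualifying, but in your line it labels enough TVA-expressing satellite cells in uninjured tibialis anterior to evaluate a hairpin. That has not been established for soleus, and even tibialis results are inconsistent between labs. Each muscle therefore needs to pass its own test.

Obtain concentrated, titered RCASBP(A) with mCherry and scrambled shRNA. Treat a few TVA-positive and TVA-negative mice with tamoxifen, wait three days, and inject daily for three days. Provide uninterrupted EdU over the injections and the following several days. Collect both muscles three weeks from the last dose.

In each muscle, ask whether there are enough labeled Pax7+ cells to score, whether labeling requires TVA, and whether most labeled cells lack EdU. Their state at infection remains an open question. If they divided during dosing, your receptor might be needed for settling back into rest, which is a different conclusion.

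In control tibialis, look for labeled single cells that are above 95% Pax7+ and below 5% MyoD+, plus a small percentage of labeled fibers. Measure the soleus baseline separately.

Next, repeat the schedule with your hairpins, equal-titer scrambled virus and a mix of tristetraprolin hairpins. Verify loss of the adhesion receptor. Record the MyoD+ percentage among labeled cells and the number of labeled fibers per labeled single cell, reading them jointly because cell loss also lifts the ratio. In tibialis, the tristetraprolin control increases both, with MyoD more than tripling.

Any claim about fusion needs an additional harvest near three days. The expectation of unlabeled fibers then rests on anecdote, and it weighs against direct infection only if satellite cells are already mCherry-positive.

Use RCAS in whichever muscle passes all three pilot checks. Where it fails, switch to a conditional knockout or a vector that infects nondividing cells.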